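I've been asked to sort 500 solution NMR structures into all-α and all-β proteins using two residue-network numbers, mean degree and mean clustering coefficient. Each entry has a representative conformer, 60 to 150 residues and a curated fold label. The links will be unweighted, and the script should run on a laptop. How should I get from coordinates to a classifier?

Somewhere I have to turn continuous distances into yes-or-no links, and both numbers will inherit that decision. A generous threshold can make different objects look alike, while a severe one can strip away what distinguishes them. Either way, the summary gets blamed for information it never received.

My threshold is the Cα cutoff. In high-resolution crystal structures, the customary 7–8.5 Å leaves these classes overlapping, probably because helices and sheets both form plenty of triangles. If I copied that choice, I might decide that averages ignoring sequence separation are useless.

Yet the same averages separate crystal structures near 5.5 Å, in a narrow window that collapses by 5.0 Å. I can only suspect that NMR models behave likewise, since small coordinate differences could move or blur it. So I'll sweep from 5.0 to 8.5 Å, in 0.1 Å steps below 6 Å, keeping sequence neighbours. At each cutoff I'll fit a logistic regression on both averages, choose the cutoff on training data, and score each class on held-out families. I'll report the width of any successful range before passing judgement on the measures.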